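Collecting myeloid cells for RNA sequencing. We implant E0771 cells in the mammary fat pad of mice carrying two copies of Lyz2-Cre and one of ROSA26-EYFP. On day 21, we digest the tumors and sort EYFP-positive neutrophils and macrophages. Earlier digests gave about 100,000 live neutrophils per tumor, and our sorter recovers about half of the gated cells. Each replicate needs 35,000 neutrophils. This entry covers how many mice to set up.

1. Budget for labeling of a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. Healthy blood or spleen rates can overstate neutrophil yield three- to fourfold, even with homozygous Cre.
2. Replace these guesses with a day 21 pilot for each genotype, because they rest on one model and reporter, and labs disagree. Gate by surface markers, then score EYFP against a Cre-negative tumor-bearing mouse.
3. Take blood and lung too. Expect better labeling in lung neutrophils. Almost uniformly positive alveolar macrophages confirm that the driver and reporter work.
4. Multiply live target cells × labeled fraction × recovery to get yield per mouse. Here, 100,000 × 0.2 × 0.5 gives 10,000, so 35,000 cells requires four mice after rounding up. Assuming 0.7 would suggest only one.
5. Test genomic recombination in sorted positive and negative cells, since dark cells could be unrecombined or merely dim.
6. If you want all tumor neutrophils, sort on surface markers alone, because the fluorescent minority may be unrepresentative.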